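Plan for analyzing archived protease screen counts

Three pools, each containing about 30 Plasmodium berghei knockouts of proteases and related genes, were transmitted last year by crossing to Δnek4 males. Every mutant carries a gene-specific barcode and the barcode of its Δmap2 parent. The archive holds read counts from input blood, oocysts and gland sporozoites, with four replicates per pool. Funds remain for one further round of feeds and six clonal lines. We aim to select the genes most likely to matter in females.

The parent will be assessed before any gene is ranked. Going straight to fold changes would assume that losing map2 affects only male fertility, whereas it may also impair development after mating.

First, we will plot parental reads as a percentage of parental plus gene-specific reads, by pool, replicate and stage. Neutral inheritance gives 50%, and input blood will define normal variation. We anticipate stable blood values with depressed, widely dispersed values in oocysts and sporozoites. Prior evidence suggests only a direction, so no fixed adjustment will be applied, and such samples will not automatically be discarded as technical failures.

Second, we will omit parental reads, recalculate frequencies and divide each mosquito value by its paired input. Genes below about 1% of input will be set aside. The resulting list will be preliminary, since changing the denominator leaves genetic interactions intact.

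Third, if the parental percentage drops or fluctuates, the remaining feeds will retest candidates in Δhap2, beginning with a small cross checked at both mosquito stages. Cloning will be reserved for genes depleted again alongside known transmission-defective controls.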